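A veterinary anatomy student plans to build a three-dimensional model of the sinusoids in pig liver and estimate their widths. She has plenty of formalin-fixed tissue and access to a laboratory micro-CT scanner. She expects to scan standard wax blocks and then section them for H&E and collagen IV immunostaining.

Question 1. Why might her plan fall short, and what should she try first?

An unoptimized paraffin scan of unstained liver shows coarse architecture and misses sinusoids. Wax can do much better, even resolving nuclei, although in liver that can require days on specialized equipment. Because one lab's results differ from another's, she needs her own pilot. She should cut a narrow core, scan for hours to days, apply drift correction and phase retrieval, and compare the images with a stained section.

Question 2. What should she do if she still cannot follow the sinusoids?

She should freeze-dry an adjacent fixed piece. To the eye, liver prepared this way shows sinusoids and some nuclei without any contrast stain. Whether it beats fully optimized paraffin remains open.

She trims the piece to about 3 mm and measures it. She leaves it for 24 hours in 9.5 mL of 4% formaldehyde mixed with 0.5 mL of glacial acetic acid. She washes it and moves it through 50, 60, 70, 80, 90, 96 and 100% ethanol at 30-minute intervals. Next she snap-freezes it in liquid nitrogen, lyophilizes it for 24 hours and measures it again. She scans it dry, with pixels around 3.3 µm for the layout or 0.7 µm for cellular detail. Finally, she rehydrates it and embeds it in paraffin.

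Question 3. Could she then trust the widths and the stains?

The widths would describe shrunken tissue. Liver keeps roughly two-thirds of its length, or 30% of its volume, but those figures rest on very few pieces, so she should use her own measurements. H&E and collagen IV staining work after drying in human liver, and she must confirm this on spare pig tissue with her antibody. She should stay with wax if the pilot shows sinusoids, and otherwise switch if drying reveals them with acceptable shrinkage and staining.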